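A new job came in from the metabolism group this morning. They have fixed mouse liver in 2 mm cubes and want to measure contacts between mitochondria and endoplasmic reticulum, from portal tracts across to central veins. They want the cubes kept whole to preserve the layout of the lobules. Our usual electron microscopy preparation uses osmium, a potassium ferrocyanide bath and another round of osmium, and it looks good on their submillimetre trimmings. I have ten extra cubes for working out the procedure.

The ferrocyanide time needs the most thought. That solution can extract osmium, working inward from exposed surfaces, and overexposure can also show up around vessels. Those are exactly the places this group wants to measure. With a very long stay at room temperature the cubes might fall to pieces, but with our short bath the interiors may lack contrast.

I can estimate the first osmium step from t₂ = t₁(x₂/x₁)², so twice the depth means four times the wait. That describes penetration and says nothing about stain being lost.

Nor is there an agreed maximum. Brain blocks this size can come out evenly stained after 17–22 hours at room temperature and another osmium treatment, yet other labs describe damage beyond about 12. Little is known about when damage starts, and none of this establishes what liver does. I'll look for a protocol validated on thick liver and follow the whole thing if one exists. Otherwise my plan is this:

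1. I'll osmicate the extras and halve one to make sure its centre is black.
2. I'll put five into buffered 2.5% ferrocyanide at room temperature, for 90 minutes, 6, 12, 18 and 24 hours respectively.
3. If the X-ray scanner is free, I'll immobilise another in a sealed vial of the bath and collect projections roughly once a minute. After correcting for illumination and the solution's background, I'll plot absorption by depth and time. I'll log height too, since shrinking 2% each way adds about 6% to density.
4. The five timed cubes will get matching second osmium, remaining stains and embedding.
5. I'll decide from electron micrographs of edge and core, because absorption can't show membrane contrast. Light rims, light cuffs around vessels or a friable surface would suggest I overshot. Indistinct central membranes would suggest I stopped early.

I'll use the briefest bath that makes contacts measurable everywhere. If none does, I'll ask about thinner slabs.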